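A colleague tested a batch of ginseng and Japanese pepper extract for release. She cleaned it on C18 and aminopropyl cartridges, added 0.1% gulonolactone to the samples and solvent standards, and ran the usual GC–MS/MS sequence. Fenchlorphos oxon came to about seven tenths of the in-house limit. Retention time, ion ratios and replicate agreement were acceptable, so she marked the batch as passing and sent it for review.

What stands out is fenchlorphos oxon measured against solvent standards with gulonolactone present. Like paraoxon-methyl, it can show only half its real concentration in herbal extracts while identity and precision checks pass. Provisionally doubled, her result is 1.4 times the limit, so hold the batch. The protectant may itself cause the loss when matrix is present, despite benefiting other compounds. That rests on narrow evidence, so she should compare spiked extract against standards with and without it. She should then requantify under conditions that recover 70–120% of an independent spike at the limit.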